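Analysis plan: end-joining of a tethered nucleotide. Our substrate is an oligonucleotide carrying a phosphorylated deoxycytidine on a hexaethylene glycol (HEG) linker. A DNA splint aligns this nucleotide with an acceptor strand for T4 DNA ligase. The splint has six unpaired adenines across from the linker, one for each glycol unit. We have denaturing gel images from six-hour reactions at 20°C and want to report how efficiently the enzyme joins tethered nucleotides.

Reporting these yields alone would blame the enzyme for a poorly fitting splint. Unpaired splint bases must either lie within the linker's reach or loop out. HEG typically spans about 19 Å, whereas six stacked adenines span about 29 Å and probably hold the reacting ends apart. We will therefore repeat the reaction with two unpaired thymidines, which match the linker, and report efficiency from that splint. Because the explanation is inferred from yields and geometry, we will also test six thymidines, which can loop out and should give tens of times more product than six adenines.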